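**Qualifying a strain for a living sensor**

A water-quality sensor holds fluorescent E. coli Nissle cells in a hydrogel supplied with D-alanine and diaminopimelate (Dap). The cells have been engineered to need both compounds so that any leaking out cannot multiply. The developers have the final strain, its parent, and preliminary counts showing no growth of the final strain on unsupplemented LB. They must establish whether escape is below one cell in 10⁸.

Both compounds build the cell wall, and a mutant that partly overcomes either requirement may be too fragile to grow on LB. The essential step is to measure escape also on a medium that keeps such cells alive.

1. Prepare LB agar and protective agar. For the latter, autoclave one solution of 75 g/L brain-heart infusion and 20 g/L agar, and another of 200 g/L sucrose and 10 mM magnesium sulfate. Combine them 1:1.
2. Pour four versions of each medium. Plates for viable counts receive 200 µg/mL D-alanine and 50 µg/mL Dap. Selective plates lack one supplement, the other, or both.
3. Wash independent cultures of the final strain and its parent, and spread each on both media. Incubate at 37°C until counts stop increasing, since escapees can be slow.
4. Restreak candidates on the selective medium where they appeared. Moving them to LB could kill true escapees.
5. Divide confirmed escapees by viable cells plated for each condition. If none appear, the 95% upper bound is three divided by cells plated, so this target requires more than 3 × 10⁸ cells per condition.
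6. Give frequencies and between-strain ratios, with confidence intervals, for both media. Judge containment by the highest frequency.

LB may miss around nine in ten D-alanine escapees, and an improvement seen there can disappear under protection. That estimate comes from few strains and cannot serve as a correction factor. The media also differ in nutrients, so osmotic rescue is probable but unproven.

Retest each requirement after any further deletion or change of host, because either can raise escape. Finally, test persistence in the gel and the receiving water. Methionine in rich agar represses the backup racemase gene metC, so both media can miss growth that needs no mutation where methionine is scarce.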